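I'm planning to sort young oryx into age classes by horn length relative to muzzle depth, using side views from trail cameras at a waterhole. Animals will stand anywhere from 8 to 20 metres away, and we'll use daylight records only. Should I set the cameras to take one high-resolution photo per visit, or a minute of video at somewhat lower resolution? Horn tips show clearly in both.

Varying distance is the usual objection, but your ratio takes care of scale.

What it doesn't take care of is a long, thin structure pointing partly along the line of sight. Such a thing always photographs short, and extra pixels can't restore the missing length. An oryx that cocks its head can slant a horn toward you while still seeming side-on. I would suspect that some animals will drop an age class, making the population look younger. How many is something you'll have to check in oryx.

Choose video, since you can't trust a lone profile just because it looks right. Compare frames across each visit and measure where the horn is most nearly at right angles to the view. For a subsample, also score the first frame you would have accepted, then tabulate how often each class changes and in which direction. If tilt matters, the changes should be mostly upward. Merge classes that prove unstable, and flag ages based on one view as probably low.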